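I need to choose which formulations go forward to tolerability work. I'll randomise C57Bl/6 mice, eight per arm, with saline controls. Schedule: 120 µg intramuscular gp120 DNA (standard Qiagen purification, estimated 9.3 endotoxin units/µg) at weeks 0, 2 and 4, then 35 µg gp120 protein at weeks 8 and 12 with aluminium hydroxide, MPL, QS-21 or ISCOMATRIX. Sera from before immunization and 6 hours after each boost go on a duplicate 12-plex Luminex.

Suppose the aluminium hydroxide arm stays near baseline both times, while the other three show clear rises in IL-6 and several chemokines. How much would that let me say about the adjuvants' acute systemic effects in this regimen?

Your boosted mice differ from their pre-immunization samples in more than adjuvant exposure, so I first checked the DNA. Each dose carries about 1,100 endotoxin units, roughly 100 ng of LPS, enough to cause a transient cytokine response. However, the first boost comes four weeks after the last dose. That response resolves within days, and tolerance should have largely faded. All four arms also share the priming, so a quiet aluminium hydroxide arm argues strongly against lingering inflammation explaining the rises.

The shared protein might not cancel perfectly, because aluminium hydroxide adsorbs both antigen and contaminating endotoxin. To explain your pattern, the protein alone would have to provoke substantial systemic cytokines that adsorption suppresses. That is unlikely with clean gp120, which its endotoxin specification can confirm, whereas MPL and saponin adjuvants readily induce these mediators. Recall responses may contribute, but they are part of the regimen you want to assess.

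Six hours is also a single snapshot. It suits IL-6 and many chemokines, although it can miss an earlier TNF peak or later responses. That limits claims about peak size and duration without undoing the comparison.

Provided the saline controls stay flat, you could conclude that, in these DNA-primed mice, the MPL, QS-21 and ISCOMATRIX formulations produce greater systemic IL-6 and chemokine responses at six hours than aluminium hydroxide after both boosts. That is a sound basis for planning tolerability work, with aluminium hydroxide as the low-response comparator. Transient rises alone would not disqualify the other three, so follow temperature, weight, injection-site reactions and cytokine resolution alongside immunogenicity.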